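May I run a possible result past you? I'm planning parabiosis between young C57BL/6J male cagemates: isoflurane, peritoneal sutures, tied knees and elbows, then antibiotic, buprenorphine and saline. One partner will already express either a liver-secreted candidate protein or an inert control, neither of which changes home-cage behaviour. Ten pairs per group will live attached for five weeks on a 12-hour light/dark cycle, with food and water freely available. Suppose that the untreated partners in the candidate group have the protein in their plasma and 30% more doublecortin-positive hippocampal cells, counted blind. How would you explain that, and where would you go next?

The obvious reading is that the protein crosses into the untreated partner and increases its number of immature hippocampal neurons. What else could do that? I'd wonder about sleep, since being tied to another mouse could disturb it, and poor sleep can suppress neurogenesis. But your control pairs are attached in the same way for the same five weeks. To produce a 30% gap, the candidate mice would have to disturb their partners consistently less, and neither protein changes home-cage behaviour. So attachment might shift the baseline in both groups, but it doesn't explain the difference.

Next I'd give purified protein to unpaired mice to see whether it is sufficient, and use EdU labelling with a later NeuN stain to see whether the extra cells survive and mature. Then I'd ask whether it enters the brain or works through the vasculature or a peripheral signal.

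I think the first reading holds: the circulating candidate, directly or through a downstream mediator, increases doublecortin-positive cell numbers.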